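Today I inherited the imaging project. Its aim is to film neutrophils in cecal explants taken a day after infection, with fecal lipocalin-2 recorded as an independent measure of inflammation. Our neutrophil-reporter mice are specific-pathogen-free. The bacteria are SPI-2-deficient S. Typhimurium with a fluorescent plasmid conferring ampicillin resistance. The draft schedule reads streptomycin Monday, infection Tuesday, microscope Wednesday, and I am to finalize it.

Lipocalin-2 reaches feces when the epithelium and incoming neutrophils respond to infection. SPI-1-driven invasion starts that response, but its strength depends on which microbiota survives pretreatment. So I shouldn't equate a lumen full of fluorescent bacteria with colitis. With streptomycin and this mutant, Wednesday's tissue could be well colonized and almost quiet.

Monday is the day to change. After confirming resistance, I'll gavage 20 mg ampicillin sodium salt in 50 µL sterile water, once per mouse. That can mean roughly a hundredfold more lipocalin-2 at my endpoint. On Tuesday, 24 hours later, I'll take baseline pellets, which should read low, and give 5 × 10^7 CFU orally. On Wednesday I want around 10^9 CFU/g feces, lipocalin-2 comfortably over 200 ng/g and histological inflammation in the cecum.

I'll rehearse with this exact fluorescent strain, because plasmids can alter virulence and the evidence covers few colonies. All imaging groups will get the same pretreatment. If bacteria abound but neutrophils are scarce, I'll question that pretreatment before blaming the reporter mice.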